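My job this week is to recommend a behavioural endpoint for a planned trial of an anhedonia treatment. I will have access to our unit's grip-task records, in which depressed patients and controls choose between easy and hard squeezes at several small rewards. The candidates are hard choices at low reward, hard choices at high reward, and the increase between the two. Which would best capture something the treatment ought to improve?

Before ranking endpoints by how well they separate the groups, I need to know who produces the separation. In certain grip samples, about a quarter of depressed patients squeeze hard on every trial, some three times the control share. They raise the low-reward average, contribute a rise of zero, and have no room to choose hard more often after treatment. Since findings are mixed from lab to lab, I must see whether our records look like that.

I will count these people in each group. For all three candidates, I will compute the patient-control difference and the correlation with anhedonia, with confidence intervals, first in everyone and then without them.

The tempting result would be a high-reward deficit that shows up once they are gone. Masking is a likely explanation, but trimming more high scorers from the patients would pull their mean down regardless. I would regard that deficit as unconfirmed and would not size a trial on it.

If the subgroup is rare and balanced and nothing much moves, I will rank endpoints on the full sample. Otherwise, I will send the team the rates and both rankings, and favour an endpoint that holds up in each.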